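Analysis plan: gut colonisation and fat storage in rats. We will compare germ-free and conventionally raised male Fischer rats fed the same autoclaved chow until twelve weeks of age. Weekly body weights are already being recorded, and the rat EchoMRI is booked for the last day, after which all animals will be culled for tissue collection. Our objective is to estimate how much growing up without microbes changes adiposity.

The primary outcome will be dissected fat depot mass. In germ-free mice, EchoMRI appears to count the enlarged caecum partly as fat, accounting for anything from a small fraction to roughly half of the reading. Germ-free rats also have enlarged caeca, so scans could hide a real fat deficit. Subtracting caecal weight from body weight would leave the fat reading unchanged, and rescanning after caecum removal can itself raise readings in conventional animals. We will use neither as a correction.

One operator will weigh each culled rat, then remove and weigh its full caecum. A second, unaware of group and caecal size, will weigh interscapular brown, inguinal white and visceral white fat cut to predefined boundaries.

For each depot we will fit grams = intercept + group effect + slope × (body mass − full caecal mass), reporting the result as an index of adiposity.

The supporting evidence is limited and comes from mice. We will therefore plot scanned fat against summed depots, treating higher or more scattered germ-free readings as suggestive of interference.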